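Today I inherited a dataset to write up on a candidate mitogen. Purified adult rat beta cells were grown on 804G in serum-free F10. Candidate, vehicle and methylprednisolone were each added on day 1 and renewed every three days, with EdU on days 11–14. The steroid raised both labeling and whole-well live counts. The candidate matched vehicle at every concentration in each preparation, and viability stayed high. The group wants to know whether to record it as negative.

Before accepting a flat result from two-week-old cultures, I want to know how old they were when dosing began. These cells can lose their glucocorticoid response by day 6 while remaining viable, so a long wait before treatment can make a negative uninterpretable. Whether other mitogens share that window is unknown.

Here everything went in on day 1, so there was no such wait. The day 14 endpoint is fine too, as early, uninterrupted steroid treatment keeps recruiting cells for about that long. The positive control confirms that these preparations could proliferate and that EdU detection worked.

I'll analyze this in the ordinary way. I'll average wells within each preparation, compare labeled fractions with vehicle, and express live counts against vehicle and baseline, with confidence intervals across preparations. No repeat with different start days is needed.

My entry will say that the candidate produced no detectable increase in labeling on days 11–14 or in final cell number at the tested concentrations, with treatment from day 1 and a working positive control.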